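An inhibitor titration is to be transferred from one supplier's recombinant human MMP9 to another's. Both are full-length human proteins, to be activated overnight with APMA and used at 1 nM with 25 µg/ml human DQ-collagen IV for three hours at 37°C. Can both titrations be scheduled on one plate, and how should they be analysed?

Model answer: Moving an assay to a new enzyme assumes that the newcomer cuts the same substrate. This can fail across species, leaving no signal to inhibit. Mouse MMP9, for example, reportedly gives blank-level traces on human collagen IV despite being active, for reasons unknown.

No species changes in this transfer. Both enzymes are human MMP9, which gives reproducible titrations on this substrate under these conditions, so there is no reason to switch substrates.

Run both on one plate, with the usual no-enzyme blanks and uninhibited wells for each preparation. Calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)], fit each curve, and compare the half-maximal inhibitory concentrations.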